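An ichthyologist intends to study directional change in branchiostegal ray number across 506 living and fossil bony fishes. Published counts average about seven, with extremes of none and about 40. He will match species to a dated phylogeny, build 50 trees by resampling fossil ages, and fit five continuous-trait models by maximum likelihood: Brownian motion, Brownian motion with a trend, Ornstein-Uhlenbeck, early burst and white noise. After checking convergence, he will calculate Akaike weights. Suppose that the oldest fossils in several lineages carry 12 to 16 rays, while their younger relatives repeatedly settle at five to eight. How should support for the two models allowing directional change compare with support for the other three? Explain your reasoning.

Dated fossils make direction detectable because they sample the trait at different times. Here, several lineages independently lose roughly half their rays. Brownian motion and early burst predict no change in the expected count, so they must treat these parallel declines as coincidence. White noise assumes one distribution regardless of age or ancestry. The trend model captures a decline directly, as does Ornstein-Uhlenbeck (OU) when its root is free to differ from its optimum.

Could treating bounded, whole-number counts as continuous create the pattern? That would require changes about as small as one ray, or many lineages crowded against zero. These declines span roughly seven rays and end well above zero. A floor would also limit losses, so it would not manufacture them. The continuous approximation is adequate.

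The trend and OU models should therefore hold nearly all the Akaike weight across the 50 trees, leaving little for the other three. OU should probably lead, because repeatedly settling at five to eight fits an optimum better than an indefinite decline.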